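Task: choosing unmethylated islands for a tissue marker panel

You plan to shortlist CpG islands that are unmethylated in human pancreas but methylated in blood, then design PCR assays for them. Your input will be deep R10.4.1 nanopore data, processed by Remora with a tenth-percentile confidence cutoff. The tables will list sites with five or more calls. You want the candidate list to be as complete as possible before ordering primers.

Good candidates can vanish before you rank them. The cutoff disproportionately leaves island sites short of five calls, even when average depth is ample. Unmethylated sites, which your panel needs, go missing much more often than fully methylated ones. About half of those missing are also missed without a filter, so separate the two kinds of absence.

1. Return to the per-read calls for each tissue. With the threshold fixed genome-wide, tally total and passing calls per site, using your final strand convention.
2. For islands and other contexts separately, count sites that meet the minimum only before filtering. Record those already below it apart.
3. Mark remaining sites that lost more than the genome-wide fraction of their calls.

If few candidate sites are lost or marked, build the shortlist and state the loss. If many are, use Rockfish, which discards nothing and recovers about five percentage points more of the unmethylated sites. It needs substantial computing and cannot tell 5mC from 5hmC. Your screen does not require that distinction, so in that case rerun both tissues before ordering primers.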